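A hasty reader of an autophagy blot might decide that starvation barely activates the cell's recycling signal. But if the fed reference cells received bafilomycin, a drug used to measure turnover, their signal is already raised, probably by oxidative stress. The modest contrast partly reflects the assay.

More generally, a reagent can act on a living sample without harming it, so the baseline has to be established in its absence.

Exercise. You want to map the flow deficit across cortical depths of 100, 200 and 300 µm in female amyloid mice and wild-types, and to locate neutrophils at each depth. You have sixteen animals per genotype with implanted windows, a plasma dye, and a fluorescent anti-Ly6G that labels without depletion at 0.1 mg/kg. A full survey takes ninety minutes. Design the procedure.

Solution. One measurement requires a reagent that binds cells governing the other, and their survival does not show that they behave normally. Anti-Ly6G takes the place of bafilomycin, with flow as the signal it may disturb. Here, though, the susceptible group is the diseased one, which has roughly ten times as many blocked capillaries. Injecting at the outset could shrink the deficit, and an effect developing during the survey could pass for a depth gradient.

Even a labelling dose can raise flow in amyloid mice while sparing wild-types, probably because their neutrophils stick less firmly afterwards. Other groups report mixed results, so build in a test. Complete all three depths with plasma dye alone, counting stationary shadows as stalls. Only then give antibody, assigning some mice of each genotype to isotype control, and repeat the survey. Compare the changes between genotypes and treatments. Use the second survey to locate neutrophils, and the first to map the deficit.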